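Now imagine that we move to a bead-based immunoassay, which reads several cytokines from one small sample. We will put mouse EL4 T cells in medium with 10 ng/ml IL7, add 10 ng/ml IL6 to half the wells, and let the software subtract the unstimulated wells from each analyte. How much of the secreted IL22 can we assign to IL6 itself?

Every well that gets IL6 also contains IL7. In EL4 cells, IL7 amplifies IL6-induced IL22 while inducing none alone, so the software's subtraction leaves its contribution behind. Changing instruments cannot fix that. These cells grow without IL7, so wash them and run vehicle, each cytokine singly, and both. Convert fluorescence to concentration with a standard curve, since a nonlinear signal can mimic synergy, and divide by viable cell number. Now compare IL6 minus vehicle with both minus IL7. If the second is larger, report the two separately and assign only the first to IL6 alone.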